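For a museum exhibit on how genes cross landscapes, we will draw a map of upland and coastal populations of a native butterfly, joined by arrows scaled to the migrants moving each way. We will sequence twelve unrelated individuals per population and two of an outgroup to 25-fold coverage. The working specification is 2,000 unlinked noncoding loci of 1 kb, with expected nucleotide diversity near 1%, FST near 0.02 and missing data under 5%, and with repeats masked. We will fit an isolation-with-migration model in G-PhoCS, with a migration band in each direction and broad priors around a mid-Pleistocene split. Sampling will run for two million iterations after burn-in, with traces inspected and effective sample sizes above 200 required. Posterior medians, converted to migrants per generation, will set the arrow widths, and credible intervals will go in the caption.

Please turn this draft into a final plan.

Your data quality looks ample. Coverage of 25-fold supports reliable genotypes, masking repeats limits false variation, and 1% diversity gives each locus plenty of variable sites. Recombination within loci may introduce some bias, but I doubt it is the main obstacle.

My concern is whether a real difference between the two directions would leave a readable trace. At an FST of 0.02, lineages from both populations are thoroughly intermingled, and most coalesce long after any sign of where they lived has been erased. The data may constrain total exchange while barely distinguishing upland-to-coast from the reverse. The same differentiation could also reflect a recent split with little migration. With a typical insect mutation rate, your diversity implies an effective size approaching a million, so a few tens of thousands of generations of isolation would suffice. A prior centred on the mid-Pleistocene could favour the high-migration explanation.

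Long runs and effective sample sizes above 200 cannot supply missing information, and a chain can look settled while exploring only one of these explanations. I think there is a substantial risk that the medians would produce convincingly unequal arrows by accident. Visitors would remember those widths whatever the caption said.

Keep the sampling and model, but before sequencing, simulate a few datasets of this size, diversity and FST under symmetric migration, a fourfold asymmetry in each direction, and a recent split without migration. Fit them with your exact G-PhoCS settings, and let the outcome govern the artwork. Draw separately scaled arrows only if those histories are told apart and the real posterior for the ratio of the two flows is reasonably narrow. Otherwise, join the populations with one unscaled link, captioned to say that they are genetically very close and that these data cannot tell how many butterflies move each way.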